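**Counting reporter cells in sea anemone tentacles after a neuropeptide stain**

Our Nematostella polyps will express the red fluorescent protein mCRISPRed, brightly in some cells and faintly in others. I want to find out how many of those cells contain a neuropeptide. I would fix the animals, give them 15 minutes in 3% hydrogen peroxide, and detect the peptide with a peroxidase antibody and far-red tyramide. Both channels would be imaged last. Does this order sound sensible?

**Best answer:** Blocking first and imaging last is customary, but it assumes that the reporter survives the block. Purified mCRISPRed in buffer loses about nine tenths of its fluorescence in 3% peroxide, and about half even in 0.3%, so dilution is no guarantee. Fixed polyps might fare better, but any large drop would remove your faint cells from the count.

Image two spare fixed polyps. Give one your block and the other phosphate-buffered saline for 15 minutes, then wash and revisit the same cells with identical settings. Compare background-subtracted intensity after divided by intensity before, along with the number of visible cells. If they match, keep the block and verify one complete stain.

If the blocked polyp loses more, start by trying a far-red secondary antibody without peroxide. Should the peptide need amplification, pilot unblocked tyramide, including a polyp without the peroxidase antibody to reveal endogenous background. Tyramide buffer contains a little peroxide, so give it the same before-and-after test. If the block turns out to be essential, image mCRISPRed beforehand and align the two sets of images.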